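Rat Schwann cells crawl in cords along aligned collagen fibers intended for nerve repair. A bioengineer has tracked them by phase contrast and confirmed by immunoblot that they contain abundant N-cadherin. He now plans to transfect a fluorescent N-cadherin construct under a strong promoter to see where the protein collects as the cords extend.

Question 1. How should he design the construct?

Answer. Replace the cytoplasmic tail with the fluorescent protein, sparing the charged residues beside the membrane, and also delete EC2–EC4. The product should accompany native N-cadherin through sideways pairing.

Question 2. Why make both changes?

Answer. Too much intact cadherin can stop movement. Removing only adhesion leaves a likely dominant negative, whose tail probably competes for catenins.

Question 3. Can he assume it works in Schwann cells?

Answer. No, the evidence covers one neuronal type. He should confirm that bright cells move like untransfected ones, and that the reporter colocalizes and co-immunoprecipitates with full-length N-cadherin.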